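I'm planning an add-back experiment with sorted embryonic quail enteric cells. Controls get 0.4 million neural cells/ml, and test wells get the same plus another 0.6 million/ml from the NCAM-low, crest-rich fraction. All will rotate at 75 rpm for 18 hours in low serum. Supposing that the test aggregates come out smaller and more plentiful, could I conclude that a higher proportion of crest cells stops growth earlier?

Best answer: Adding one component on top of the others changes the total concentration along with the mixture. That alone can matter when clusters grow from a limited stock and have trouble joining up. More of them may appear at the outset and use up the stock before any grows large.

Your test wells hold 1.0 million cells/ml against 0.4 million in controls. Crest cells do form a poorly adhesive shell, so your hypothesis is reasonable, but crowding predicts the same outcome. You could credit composition with an effect partly or wholly due to density. The early-cluster explanation remains untested, but the confounding doesn't depend on it.

So no, that result wouldn't establish your claim. The shell doesn't enforce one size: with composition unchanged, diameter is similar across about 0.17 to 0.5 million cells/ml and falls beyond that, and number should climb more steeply than input. Substitute cells instead of adding them. Count each fraction after recovery from sorting, and mix different proportions to a constant total of 0.3 million cells/ml. If you keep the add-back, include the control mixture at 1.0 million as its comparator. Size at least 50 aggregates per condition, recording small or loose clusters separately.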